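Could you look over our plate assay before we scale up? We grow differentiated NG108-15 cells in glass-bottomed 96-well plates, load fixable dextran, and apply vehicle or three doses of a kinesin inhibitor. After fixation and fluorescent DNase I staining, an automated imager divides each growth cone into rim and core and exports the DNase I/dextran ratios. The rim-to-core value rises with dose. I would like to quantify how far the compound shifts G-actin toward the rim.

A kinesin inhibitor may change how many mitochondria reach the core. Mitochondria bind DNase I while excluding dextran, so having fewer there could raise your readout without any monomer moving. Filament pointed ends bind the probe too. You therefore need the non-extractable signal for both regions at every dose, including vehicle.

Lay out paired wells, aiming for roughly a dozen cones per group, and repeat with independent cultures. One well gets formaldehyde followed by permeabilization. Its partner gets 3–5 minutes of extraction while alive, one wash, and then fixative. Extract with 100 mM PIPES (pH 6.9) containing 1% Triton X-100, 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, 10 µM phalloidin and 10 µM taxol, osmotically matched to your cells.

Stain everything with 5 µg/mL DNase I, disable automatic exposure and subtract background. Exclude nuclei. Extracted cells lose their dextran, so outline regions in both groups with a channel such as phase contrast.

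For fixed-first wells, mask near-zero dextran and export R = DNase I/dextran and E = R(rim)/R(core). For each dose and region, calculate f = mean DNase I after live extraction/mean DNase I after fixing first, without dextran normalization.

Plot both f values beside E. Where core f is greater, E is probably too low. Where rim f is greater, enrichment may be spurious. If core f falls with dose, lost binding sites could explain your trend.

Also show R × (1 − f), bootstrapping both groups, but keep the original values. This adjustment is unvalidated and assumes that all monomer leaves while other sites survive.

Before scaling up, image fixed cells before and after detergent to exclude regional dextran loss. Include wells given 500 nM jasplakinolide for six minutes, which should flatten a gradient maintained by turnover. Your readout will remain relative and will not show how much monomer can polymerize.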